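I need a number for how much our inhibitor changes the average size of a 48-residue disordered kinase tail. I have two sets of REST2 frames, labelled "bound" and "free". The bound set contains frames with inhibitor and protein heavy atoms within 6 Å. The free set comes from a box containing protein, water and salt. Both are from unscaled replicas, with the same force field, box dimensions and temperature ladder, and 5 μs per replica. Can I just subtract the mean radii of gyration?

Yes, subtract the free mean from the bound mean and report the difference with its error.

That subtraction can mislead when the free frames are the moments in a ligand-containing run at which the ligand happens to be away. Such frames can be around 1 Å more expanded than the protein simulated alone, possibly because the ligand captures compact conformations and leaves the extended ones behind. Your free set comes from a box with no inhibitor in it, so no such sorting could occur. Its settings also match, which makes it the right reference as it stands.

Proceed as follows.

1. Discard the initial equilibration period from each run, and make sure that the protein is whole across the periodic boundaries.

2. Calculate the radius of gyration, Rg, for every retained frame. Use the same protein atoms and mass weighting in both sets, and leave the inhibitor out of the selection.

3. Average each set and estimate its standard error by blocking. Keep the frames in time order and lengthen the blocks until the estimated error levels off, since neighbouring frames are correlated.

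4. Calculate ΔRg = Rg(bound) − Rg(free), with uncertainty √(σ²bound + σ²free), where each σ is the blocking error from the previous step.

5. Read the result directly. A negative value well outside the uncertainty means that the bound tail is more compact, and a positive one means that it is more expanded. A value within error means that there is no detectable change in mean size.

This number describes the tail while the inhibitor is in contact. For the net effect at your simulated concentration, repeat the subtraction using all frames of the inhibitor run.

In the write-up, give both means, their errors and the contact cutoff. Describe the result as a prediction of your force field about average size, which is the quantity you asked for. You do not need another control simulation.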